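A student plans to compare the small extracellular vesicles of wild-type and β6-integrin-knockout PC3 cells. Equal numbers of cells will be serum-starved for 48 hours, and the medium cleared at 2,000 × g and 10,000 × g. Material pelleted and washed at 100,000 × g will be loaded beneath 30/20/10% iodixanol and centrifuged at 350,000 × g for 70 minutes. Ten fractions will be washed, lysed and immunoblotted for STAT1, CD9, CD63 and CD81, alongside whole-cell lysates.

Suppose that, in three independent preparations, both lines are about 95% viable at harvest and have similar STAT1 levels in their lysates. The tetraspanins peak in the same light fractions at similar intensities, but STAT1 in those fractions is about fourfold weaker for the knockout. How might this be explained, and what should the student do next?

The likeliest explanation is that β6 integrin promotes STAT1 loading into small vesicles, directly or indirectly. Similar lysate levels argue against reduced STAT1 expression, and matching tetraspanin signals argue against lower vesicle recovery. Endoplasmic reticulum fragments from dying cells can float near vesicles, but to explain this result they would have to carry most of the STAT1 and be several times more abundant in wild-type preparations. That is unlikely with equally high viability, identical processing and a mainly soluble cytosolic protein.

Next, the student should re-express β6 in the knockout to see whether vesicular STAT1 recovers, and use proteinase K with and without detergent to test whether STAT1 is enclosed.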